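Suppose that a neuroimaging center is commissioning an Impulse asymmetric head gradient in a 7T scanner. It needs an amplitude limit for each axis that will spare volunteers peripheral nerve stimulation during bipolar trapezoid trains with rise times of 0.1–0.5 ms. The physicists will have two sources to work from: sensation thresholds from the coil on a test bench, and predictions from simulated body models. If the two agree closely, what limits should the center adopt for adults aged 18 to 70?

The usual approach is to accept the agreed values, but on this coil both sources greatly overestimate the left-right (x) threshold. In the scanner, x stimulates the nose and forehead at roughly 40% below the bench value for a 300 µs rise time. The reason is unsettled. Bench values remain a rough guide for y and z, although those thresholds can be about a fifth lower.

The x threshold must therefore be measured in the scanner. Recruit across the full age range, because older people have higher thresholds. Use the real RF coil at deepest insertion, and check the glabella against isocenter on localizer images. At several rise times, increase the amplitude in 20 mT/m steps until first sensation, then refine in 2 mT/m steps. Fit a logistic regression with age and axial offset, including those who feel nothing at the hardware limit.

Set the limit below the fitted median, at which half of people feel stimulation. Where that limit restricts performance, accept some loss of lower-brain resolution and move the head 2 cm footward to gain about 40 mT/m.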